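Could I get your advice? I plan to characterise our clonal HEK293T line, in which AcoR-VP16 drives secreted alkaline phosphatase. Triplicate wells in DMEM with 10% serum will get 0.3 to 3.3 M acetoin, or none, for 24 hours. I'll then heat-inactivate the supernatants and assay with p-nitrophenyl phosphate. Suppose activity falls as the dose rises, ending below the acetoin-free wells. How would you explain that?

Let's start with what makes the yellow colour. We are measuring active phosphatase accumulated in the medium, which requires living cells to transcribe, translate and secrete it. The acetoin-free wells show the promoter's basal leak plus any assay background. If AcoR-VP16 simply failed to respond, we would expect a flat line at that level. Dropping below it means we have lost basal production or impaired the assay.

Now let's put the doses in physical terms. Acetoin is about 88 g/mol, so 0.3 to 3.3 M is roughly 26 to 290 g/L. Medium is about 0.3 osmolar, so our lowest dose approximately doubles its osmolarity, and our highest is nearly 30% acetoin by weight per volume. Acetoin should enter cells, making the osmotic shrinkage partly transient, but that leaves membranes and proteins exposed to a concentrated organic solvent for 24 hours. At low millimolar doses toxicity might be a minor concern. Here we should expect serious stress at the bottom of the range and wholesale death at molar doses, easily enough to overwhelm any induction.

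Could we also be damaging the enzyme? Acetoin carries over into the heating step and assay, where these concentrations could destabilise or inhibit it. That may deepen the fall, although dead cells will have made little enzyme to inhibit. We can check by adding the same acetoin doses to a fixed amount of phosphatase-containing medium before heating.

So we would explain the decline as cytotoxicity from an overdose of acetoin, and it gives us no evidence that acetoin represses the switch. We should first check whether M was meant to be mM, then repeat over roughly 0.01 to 30 mM, with a viability measurement and a constitutive secreted-phosphatase control. Only doses that leave both intact can tell us how AcoR-VP16 responds.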